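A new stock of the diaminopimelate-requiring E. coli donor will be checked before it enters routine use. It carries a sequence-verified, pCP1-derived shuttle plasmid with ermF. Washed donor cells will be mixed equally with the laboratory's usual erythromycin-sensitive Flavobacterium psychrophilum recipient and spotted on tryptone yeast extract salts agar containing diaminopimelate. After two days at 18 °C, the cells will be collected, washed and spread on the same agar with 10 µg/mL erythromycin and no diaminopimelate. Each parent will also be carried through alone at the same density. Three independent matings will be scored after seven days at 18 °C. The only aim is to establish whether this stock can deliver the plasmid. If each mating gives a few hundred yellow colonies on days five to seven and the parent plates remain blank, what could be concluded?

Colonies on the selection plates count as evidence of transfer only if neither parent could have produced them alone. The donor needs diaminopimelate to build its cell wall, and the selective agar contains none. Washing reduces carryover, while the donor-only plates test whether residual supplement or an unexpected loss of the requirement permits growth. Those plates are blank. Yellow pigment and appearance after five to seven days at 18 °C also fit F. psychrophilum well.

Spontaneous erythromycin resistance in the recipient would give colonies of the same color, so appearance cannot exclude it. The recipient-only plates address this directly, having gone through the same procedure at the same density. A rare mutant might arise in a mating and be missed in a control, but hundreds in each of three independent matings, against none in the controls, cannot reasonably be attributed to chance. The blank plates also show that the antibiotic remained effective for the full week, and they argue against a resistant contaminant in either parent or the medium.

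Could the mixture survive through some interaction that needs no transfer? Recipient cells might release a little diaminopimelate, but that would not turn E. coli into discrete yellow colonies. The ermF product methylates ribosomal RNA within the cell that makes it and does not destroy the drug, so donors cannot use it to shelter sensitive neighbors. Acquisition of the plasmid remains by far the simplest explanation, especially since its sequence is verified and its pCP1 replicon is suited to this host.

The experiment does not establish transfer efficiency per recipient, long-term plasmid stability or performance with other strains. None of these is part of the stated aim. Colony PCR or plasmid recovery would supply direct molecular evidence, but with these controls there is little chance that either would change the decision about the stock.

It could be concluded with high confidence that the new donor delivers the plasmid to the usual recipient. The stock can enter routine use without further testing.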